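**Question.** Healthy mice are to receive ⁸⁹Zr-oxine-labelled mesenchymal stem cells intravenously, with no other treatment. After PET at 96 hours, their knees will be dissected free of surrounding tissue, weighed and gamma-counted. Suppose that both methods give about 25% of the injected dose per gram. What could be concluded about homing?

**Model answer.** Blurring from adjacent tissues is an obvious concern, but counting dissected knees excludes it.

Both methods, however, detect a marker that can outlast its owner, and such markers record cells that no longer exist. In inner-ear cultures treated with cisplatin, stained hair bundles can remain after their cells are gone, inflating survival counts.

Here the remnant also travels. Zirconium leaves dying cells, circulates and lodges in bone, so the result would establish radioactivity in the knee while overstating homing. There might be almost none.

Killed-cell controls would reveal this background without eliminating it. The experiment needs a group given deferoxamine, 50 mg/kg intramuscularly, from 30 minutes before the cells and three times daily to the end. This clears most released zirconium, apparently without taking it from live cells. (For ⁶⁸Ga, deferiprone is preferable.) True homing should survive chelation, but so does some background, so count marrow separately from bone.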